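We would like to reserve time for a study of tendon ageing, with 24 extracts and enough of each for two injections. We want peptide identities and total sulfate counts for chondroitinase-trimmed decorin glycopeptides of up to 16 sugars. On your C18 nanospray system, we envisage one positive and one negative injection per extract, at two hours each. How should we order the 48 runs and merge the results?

Before ordering them, consider why each sample is being measured two ways. Splitting a job like that makes sense when one method ruins part of the information. But damage may be confined to a late, energetic step, with an earlier reading largely untouched, probably because the molecules have absorbed little energy by then.

For your samples, the damaging step is HCD and the earlier reading is the MS1 survey. Treating both as unreliable would commit 48 hours to negative runs that sequence poorly. It would also leave you without technical replicates to help judge small age differences.

Under gentle positive nanospray, sulfate loss from these glycopeptides appears limited. Each positive file can provide the peptide from HCD and the total sulfate from the precursor, so there are no polarities to merge. Schedule 24 positive runs in random order, at about 1.8 kV and 120,000 MS1 resolution, and use the remaining material for repeats. Tabulate precursor areas by peptide, chain length and sulfate number.

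Pause after the first run, because limited loss is documented for just one setup. Your decorin should show about one sulfate per GalNAc near the linker. We will also look for ions 79.9568 Da lighter that exactly co-elute with heavier ones. If loss looks substantial, we will mark that run's counts as minimums and soften the source before continuing.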